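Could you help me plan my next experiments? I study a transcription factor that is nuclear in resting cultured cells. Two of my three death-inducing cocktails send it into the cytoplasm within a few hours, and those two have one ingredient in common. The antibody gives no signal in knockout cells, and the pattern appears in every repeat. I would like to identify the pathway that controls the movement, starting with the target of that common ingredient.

First find out whether your factor leaves alone. One cocktail could release it selectively while the other releases many nuclear proteins, and both would give clean, reproducible images. Even a death inhibitor that blocks the shift might simply be preventing general leakage.

Pick a paralog of similar size and resting location. If it is likely to share the regulation, use an unrelated soluble nuclear protein. Image both proteins in untreated cells and under all three cocktails, matching cells, labeling and timing, and including times before rupture.

For each protein, calculate C/(C+N) from background-subtracted, integrated cytoplasmic and nuclear intensities. Judge shifts against the variation among untreated replicates, and confirm by fractionating the endogenous proteins.

Then give each cocktail its own verdict. Where only your factor moves, release is selective relative to that comparator. Where both move, release is not specific to your factor, and that cocktail cannot support your argument from the common ingredient.

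Pursue the pathway in the selective conditions, testing each ingredient alone before turning to inhibitors and genetics.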